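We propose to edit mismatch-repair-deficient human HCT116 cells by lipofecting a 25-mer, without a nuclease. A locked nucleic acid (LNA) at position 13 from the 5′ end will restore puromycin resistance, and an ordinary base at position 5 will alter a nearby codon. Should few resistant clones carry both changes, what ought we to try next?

Review: Your selection rewards the middle of a molecule whose edge you also need. When cells trim a donor before using it, the selected part can arrive alone. In mouse stem cells, an endonuclease apparently removes the first six to eight bases of such oligos. I suspect the same here, in which case optimising transfection would mostly buy more single mutants, and capping the end would not stop an internal cut.

Write in a fallback oligo with phosphorothioates at linkages 5–6, 6–7 and 7–8, leaving the rest as phosphodiesters. The block must start directly beside the outer change, since placing it further inward gives only partial rescue in mouse cells. Transfect it alongside the original, and compare resistant colonies per cell multiplied by the fraction carrying both changes. If the explanation holds in HCT116, that fraction should rise substantially.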